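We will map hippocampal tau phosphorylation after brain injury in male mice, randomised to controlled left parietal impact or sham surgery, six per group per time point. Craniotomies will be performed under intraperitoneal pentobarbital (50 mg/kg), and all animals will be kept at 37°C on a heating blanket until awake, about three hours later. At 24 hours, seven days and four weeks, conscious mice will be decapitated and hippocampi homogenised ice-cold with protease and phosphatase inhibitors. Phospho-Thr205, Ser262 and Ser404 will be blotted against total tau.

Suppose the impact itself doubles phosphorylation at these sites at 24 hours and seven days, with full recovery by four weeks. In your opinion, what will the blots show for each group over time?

The design compares injured mice with time-matched shams, and normalising to total tau separates phosphorylation from changes in tau abundance. Cold homogenisation with phosphatase inhibitors should preserve the differences.

Anaesthesia deserves a thought because it can raise tau phosphorylation, largely through hypothermia slowing phosphatase activity. To be mistaken for injury here, that effect would have to last at least a day and be greater in the impacted mice. Warming to 37°C removes its main cause, and any direct pentobarbital effect should have faded by the first collection, about 21 hours after waking. Shams receive the same dose, and no anaesthetic is given at death, so it will not account for a difference between groups.

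The blots should therefore track the injury. Shams will stay near baseline at all three times. Injured mice will show roughly twice the sham ratio of phospho-Thr205, Ser262 and Ser404 to total tau at 24 hours and seven days, returning to sham levels by four weeks.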